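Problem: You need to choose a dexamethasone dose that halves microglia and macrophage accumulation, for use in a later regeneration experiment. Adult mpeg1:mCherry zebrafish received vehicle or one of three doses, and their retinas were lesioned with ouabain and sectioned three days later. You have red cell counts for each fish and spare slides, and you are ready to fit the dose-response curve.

Fitting the red cell counts is usual, but mpeg1:mCherry misses many apparent macrophages in freshly lesioned retina, despite labelling essentially all leukocytes in controls. The missed share could vary with dose and shift your curve. Immunostain for L-plastin and count every intact DAPI nucleus within positive cytoplasm, regardless of mCherry. Fit the curve to these cells per 100 µm of retinal length. In each group, confirm on adjacent sections that Mpx-positive neutrophils are scarce and that H&E shows mainly macrophage morphology. If neutrophils are common, subtract their density before fitting.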